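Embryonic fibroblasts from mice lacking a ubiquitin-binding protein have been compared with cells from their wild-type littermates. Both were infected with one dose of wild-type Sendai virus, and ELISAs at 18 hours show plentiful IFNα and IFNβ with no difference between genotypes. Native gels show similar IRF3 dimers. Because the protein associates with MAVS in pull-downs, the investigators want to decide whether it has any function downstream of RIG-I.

Begin with what produces the reading. Secreted interferon reflects both the host's signalling routes and the stimulus, and Sendai supplies activating RNA together with the antagonists C and V. For stimulus s, define R(s) = knockout response / control response, at matched dose and time.

Losing a core component such as MAVS pushes R towards zero for any RIG-I stimulus. Losing a partial contributor leaves other routes working, so R can depend on the stimulus. If a virus already suppressed the affected route in control cells, for example, deleting that route would change little, however much interferon the others produced. This explanation is unproven, but it shows why R near one for wild-type Sendai cannot establish dispensability.

The main requirement follows, which is to vary s. Measure R for wild-type and established C- or V-deficient Sendai together, then for Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which contains no viral proteins. Transfected long poly I:C extends the question to MDA5.

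The signal also branches, so each output needs its own ratio. NF-κB can fail without lowering interferon. Therefore measure IL-6, first in any saved supernatants, and verify a decrease through NF-κB DNA binding or IκBα transcripts.

Likewise, normal IRF3 dimers do not establish normal IRF7 activity. Track non-α4 IFNα transcripts from early times alongside secreted protein, because the transcript difference can invert by 24 hours. IRF7 is scarce in resting fibroblasts, so express it equally in both genotypes. Since stimulation degrades it, use a fixed denominator: activation at time t = phospho-IRF7 at t / total IRF7 at time zero.

A low ratio could also reflect unrelated differences between lines. Hence restore the protein, repeat a revealing stimulus, and check whether the knockout permits more viral replication. Rescuable losses with several stimuli support a contribution, and residual interferon suggests a parallel route. Ratios near one throughout support dispensability in these cells without excluding redundancy.

Such masking is documented only sparsely, for one adaptor, so its likelihood and size here must be found by measurement.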